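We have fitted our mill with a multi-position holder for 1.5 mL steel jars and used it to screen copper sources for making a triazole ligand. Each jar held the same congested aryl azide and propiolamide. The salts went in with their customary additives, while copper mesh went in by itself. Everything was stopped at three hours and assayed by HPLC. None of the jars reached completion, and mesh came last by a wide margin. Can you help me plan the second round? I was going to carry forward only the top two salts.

Rankings like this arise when each copper source gets the additives it is assumed to need and all are read at one early time. Mesh gets no reductant because the metal must be oxidized to become active. However, sodium ascorbate can roughly triple its early yield with bulky partners, which may close the gap with your salts. Milling for 6–8 h may then double that or better. Keep mesh in the second round and proceed as follows.

1. Assess the azide's sensitivity to heat and impact. Remove residual sodium azide, since it forms explosives with copper or dichloromethane.
2. Wash the mesh in 1 M HCl, water and acetone. Dry it and cut 5 mm squares.
3. Give each mesh jar five 3 mm balls, 0.025 mmol of alkyne, 1.5 equivalents of azide and mesh weighing eight times as much as the alkyne. Add 1.0 equivalent of sodium ascorbate, about 5 mg, to half of these jars.
4. Moisten with dichloromethane at 0.23 µL per milligram of total solids, including mesh.
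5. Mill at 30 Hz, provided the holder is rated for it. Stop jars at 3, 6 and 8 h, and extend the series if conversion is still increasing. Give the salts identical times, since a long mesh run beating a short salt run says nothing about speed.
6. Determine conversion by NMR with an internal standard. Look for etching on the mesh as a qualitative sign of activation.
7. Recover the contents with dichloromethane, wash with 1 M HCl, water and brine, and purify by chromatography.

Use spare positions for duplicates, because support for this approach is limited to a few small-scale examples and the copper loading is unoptimized. Choose your copper source from the resulting curves. Larger batches are untested, so move up in stages in a bigger, shielded jar and repeat the time course.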